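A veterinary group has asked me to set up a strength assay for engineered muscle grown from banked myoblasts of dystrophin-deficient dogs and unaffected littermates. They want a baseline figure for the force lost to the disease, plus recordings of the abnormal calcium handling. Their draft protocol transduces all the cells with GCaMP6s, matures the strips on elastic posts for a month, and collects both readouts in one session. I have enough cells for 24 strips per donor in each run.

I will recommend taking the baseline from untransduced strips and testing GCaMP6s as a treatment in both genotypes. Excess Ca²⁺ contributes to dystrophic damage, so a month with a calcium-binding protein might help affected muscle while slightly weakening healthy muscle. Transducing everything would leave that undetectable.

Each donor's strips will be split into eight untransduced, eight empty-vector and eight sensor strips, with equal viral doses and repeated runs. Age, stimulation and bath Ca²⁺ will match.

In each arm, R is mean affected force divided by mean healthy force, and the baseline is 1 − R(untransduced). The empty vector reveals what transduction does. Masking would push R(sensor) / R(empty vector) above one. I will get that interval from the genotype-by-vector interaction on log force, allowing for donor and run, and read absolute forces to see which side shifted. Brief Fura-2 loading of sensor-free cells will cross-check the transients.

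I am extrapolating from thin evidence in cardiac tissue. If our interval excludes meaningful distortion, later runs can use their simpler protocol.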